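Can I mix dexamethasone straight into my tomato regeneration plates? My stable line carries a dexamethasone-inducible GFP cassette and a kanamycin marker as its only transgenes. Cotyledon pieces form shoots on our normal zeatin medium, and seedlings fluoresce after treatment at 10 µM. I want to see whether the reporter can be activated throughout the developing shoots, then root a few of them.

Yes, put it in the plates. The tomato cultures that need different handling are those in which dexamethasone drives PLT1 and WOX5 to make embryos. Inducing those through the medium gives a mass of structures that never get beyond the globular stage, so the inducer is applied to one patch from an alginate bead.

Your switch controls GFP, and your shoots arise in response to zeatin. Activating the reporter everywhere won't launch embryo formation. You also want widespread exposure, since with a local source a dark region might simply have received no inducer.

Cool your usual autoclaved medium to pouring temperature, add sterile dexamethasone stock to 10 µM, mix and pour. Make control plates with the same amount of solvent, and subculture both sets on your normal schedule. Image them with identical settings, including some untransformed tissue to gauge autofluorescence. The solvent plates will reveal leaky expression and give you a baseline for shoot growth. When the shoots have elongated, cut them off and root them as you always do.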